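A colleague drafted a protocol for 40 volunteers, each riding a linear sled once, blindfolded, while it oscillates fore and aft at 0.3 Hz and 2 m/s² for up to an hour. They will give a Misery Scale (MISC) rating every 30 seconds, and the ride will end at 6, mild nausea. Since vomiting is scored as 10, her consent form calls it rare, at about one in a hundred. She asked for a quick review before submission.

The consent form understates the risk, probably severalfold. MISC puts symptoms in order but says nothing about the time between them. A rider can go from 6 to retching or vomiting within 30 seconds, even after a long steady spell.

She must first decide whether vomiting is tolerable. If it is not, she should stop at the first rating of 5 or higher, or at 4 if avoidance matters more than data. Both are untested precautions and may fail.

If she keeps 6, she should expect nearly everyone to reach it, and multiply enrolment by a single-session planning risk of 6–25%. That gives about 2 to 10 people retching or vomiting. Consent and cleaning arrangements should assume 10. The range rests on thin evidence from young, fairly susceptible adults, so she should pilot her rule, keep recording after the sled halts, and lower the threshold if needed.

Under either rule, riders should announce changes immediately, because the whole escalation can fit between two prompts.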